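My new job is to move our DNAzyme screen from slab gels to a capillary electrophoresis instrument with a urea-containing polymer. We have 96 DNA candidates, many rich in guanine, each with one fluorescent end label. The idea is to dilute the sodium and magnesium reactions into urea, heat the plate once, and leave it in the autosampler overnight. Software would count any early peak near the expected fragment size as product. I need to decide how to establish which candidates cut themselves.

An early peak tells me only that something moved quickly. On 7 M urea gels, some intact guanine-rich strands do so after salt has let them fold, perhaps as quadruplexes. They refold within minutes of cooling, so heating once would not protect a plate that waits for hours. The capillary conditions might melt that fold or might preserve it, and I can check directly.

I will split several guanine-rich reactions. One portion gets the proposed overnight treatment. The other gets EDTA, ethanol precipitation and salt-free 7 M urea, then five minutes at 90 °C and immediate injection. Both get size standards. Desalting also changes how much DNA is injected, so I will compare peak fractions. If the early peak's share falls as the full-length share rises, I should suspect folding.

Promising candidates will be remade with different dyes on either side of the cleavage site, since a real cut gives two peaks with one dye each.

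I will desalt the plate, inject small freshly heated batches, and accept only hits that show both fragments.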